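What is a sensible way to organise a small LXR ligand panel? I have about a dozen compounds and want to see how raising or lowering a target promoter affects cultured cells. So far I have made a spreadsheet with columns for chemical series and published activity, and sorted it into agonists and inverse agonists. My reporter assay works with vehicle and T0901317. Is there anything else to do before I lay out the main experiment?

Add a column for the measured response in your cells, and sort on that. Your existing columns can put a compound on the wrong side of vehicle, because small chemical changes alter which coregulators the receptor binds. BE1218, GSK2033 and SR9238 are relatives that have all been called inverse agonists. On an ABCA1 reporter in astrocytoma cells, however, the first is a partial activator and the other two are suppressors.

Here is how to fill the new column.

1. Titrate each ligand in the cells and medium of your main experiment, including vehicle and enough T0901317 concentrations to find its maximum. Start at 1 µM or less, because SR9238, XL041 and XL652 can falsely raise nanoluciferase signals above that.
2. Enter 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. Full agonists plateau around 100, partial agonists plateau between zero and that level, and suppressors go negative.
3. Form groups using the value at the dose you will actually apply. Treat gaps smaller than replicate error as ties.
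4. Back this up with TR-FRET for SRC1 coactivator recruitment to both isoforms. For ABCA1, LXRβ potency is the better guide. Even a full recruiter may induce only partially, so take effect size from the cells.
5. Rerun non-recruiters with an agonist present, such as 3 µM 24-hydroxycholesterol, to separate antagonists from inactive compounds.
6. Check the endogenous transcript and viability.

Don't shortcut this with a corepressor assay, where SR9238 resembles an agonist despite suppressing transcription. Also, a negative score may reflect blockade of the cells' own sterols, and both T0901317 and reportedly GSK2033 act on other nuclear receptors.

The BE1218 assignment is provisional, since it rests on tumour lines and disagrees with earlier reports. Repeat the classification whenever you change cell type or promoter, and assay hepatic lipogenesis separately if it matters to you.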